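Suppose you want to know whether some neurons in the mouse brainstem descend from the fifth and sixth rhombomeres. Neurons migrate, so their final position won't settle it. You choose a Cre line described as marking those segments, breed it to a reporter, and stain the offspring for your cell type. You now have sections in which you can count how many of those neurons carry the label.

What would a count of zero mean? It can exclude only the territory where your line really recombines. TgHoxa3-Cre and MafB-Cre are both called r5/r6 drivers, yet the first stops partway through r6, while the second continues to its caudal end. With the first, a whole caudal r6 population can stay dark while your r5 control glows beautifully.

So rest your conclusion on MafB-Cre, and run TgHoxa3-Cre and Egr2-Cre alongside it, each with an identical reporter. At about E11.5, let the Egr2-Cre stripe show you where r5 ends, and measure how much farther the others go. Check this yourselves, because the evidence behind those edges is modest.

Now ask, for each animal, what fraction of the marker-positive neurons is labeled. Picture three rulers of increasing length. Cells from r5 fall under all three. Rostral r6 cells fall under the longer two. Caudal r6 cells fall under MafB-Cre alone, although late MafB expression can imitate that pattern. Only when your longest ruler is verified, and still misses the neurons, should you argue for another birthplace.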